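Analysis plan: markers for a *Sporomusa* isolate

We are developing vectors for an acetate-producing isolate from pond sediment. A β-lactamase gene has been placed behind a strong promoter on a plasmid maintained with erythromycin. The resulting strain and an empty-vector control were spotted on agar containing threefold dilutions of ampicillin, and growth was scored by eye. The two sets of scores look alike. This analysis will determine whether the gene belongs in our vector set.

Calling the gene unusable now would turn a finding about one drug on one medium into a claim about all of them. A β-lactamase that is useless on ampicillin plates can still protect cells in liquid or on carbenicillin, as ampR does in *Eubacterium limosum*. Whether that holds for our isolate is unknown, so the verdict will wait for the following work.

1. We will compare both strains under four conditions: ampicillin agar, ampicillin broth, carbenicillin agar and carbenicillin broth.
2. Each condition will have a drug-free control and its own series of 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml. Threefold dilutions can skip a usable range that is less than twofold wide.
3. We will record L, the lowest dose that fully inhibits the control, and H, the highest that permits marked growth. Doses from L to H are selective, provided H is at least L. Where both strains stop together, we will subdivide the preceding interval.
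4. Any plate dose must yield fresh, plasmid-positive transformants while leaving a no-DNA plate clear.

Each condition will receive a separate verdict.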